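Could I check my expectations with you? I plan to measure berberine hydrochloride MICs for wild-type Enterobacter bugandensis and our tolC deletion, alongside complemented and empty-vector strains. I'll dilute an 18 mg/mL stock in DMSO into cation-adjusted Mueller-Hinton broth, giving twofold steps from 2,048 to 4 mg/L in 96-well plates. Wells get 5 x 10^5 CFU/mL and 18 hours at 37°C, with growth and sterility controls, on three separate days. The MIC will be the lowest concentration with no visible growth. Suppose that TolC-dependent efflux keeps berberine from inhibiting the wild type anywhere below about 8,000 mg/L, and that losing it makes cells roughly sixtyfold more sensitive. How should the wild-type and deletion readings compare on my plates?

The berberine starts at 18,000 mg/L in neat DMSO, so reaching 2,048 mg/L means only an 8.8-fold dilution. The top well therefore contains about 11.4% DMSO, followed by 5.7%, 2.8%, 1.4% and, at 128 mg/L, 0.7%. Enterobacteria generally grow through a few percent, but inhibition becomes severe at roughly 10 to 15%. The top well lies in that range, and ordinary growth controls will not reveal it.

On entering broth, some berberine may leave solution. Its chloride dissolves in water at only roughly 1 to 2 mg/mL, and broth chloride lowers that, although DMSO helps. Yellow crystals in the highest wells would reduce the dose and could be mistaken for growth. This should matter little at 128 to 256 mg/L.

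The dissolved fraction then enters cells, where the wild type pumps it back out. By the stated assumption, no well contains enough to inhibit that strain. The deletion retains more and should be inhibited near 8,000/60, or about 130 mg/L. Even allowing for greater solvent sensitivity without TolC, around 1% DMSO is unlikely to shift that endpoint much. The final reading, however, records absent growth whichever substance caused it.

The deletion and its empty-vector derivative should read 128 to 256 mg/L, most likely 256. The wild type and complemented strain should grow through 1,024 mg/L, but will probably show little or no growth at 2,048, largely because of DMSO. That would give a false MIC of 2,048 and an apparent 8- to 16-fold difference instead of sixtyfold. Each strain needs a matched DMSO-only series, with cell-free berberine wells to reveal precipitate. If 11.4% DMSO suppresses growth, the wild type should be reported as greater than 1,024 mg/L, and the fold difference only as a lower bound.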